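Three layers in a tube: water, detergent, water. That is what plenty of ammonium acetate can produce when drugs are extracted from plasma with Triton X-114. Anyone who decants the top and measures the rest records the salty bottom layer as extract. It has to be drawn off separately.

My other reading concerned purified protein that still holds ATP, probably from its bacterial host. In a binding assay this gets counted along with the added ATP, and only protein incubated without ATP reveals it. Both measurements include a passenger that the routine cleanup or blank leaves untouched.

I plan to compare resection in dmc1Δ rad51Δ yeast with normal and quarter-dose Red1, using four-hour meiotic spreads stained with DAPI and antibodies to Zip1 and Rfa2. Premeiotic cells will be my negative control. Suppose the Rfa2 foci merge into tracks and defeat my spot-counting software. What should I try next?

My instinct is to integrate the whole nucleus, but that amounts to keeping everything left in the tube. My bottom layer would be the large RPA clumps in DAPI-poor regions. They occur without resection and are more frequent when Red1 is scarce, so I'd expect to overstate that strain's resection. Premeiotic cells could miss them, as a protein-free blank misses host ATP, if clumping requires meiosis or breaks.

So total Rfa2 won't do as a resection measure. I need rad50S at both dosages, giving breaks without resection. Unlike the ATP control, it will serve to set cutoffs rather than a number to subtract. I'll identify clumps by area and weak DAPI, score them separately, and measure foci and tracks within a chromatin mask with its holes unfilled. Corrected rad50S signal should approach baseline. Any claim about tract length will rest on a hotspot Southern blot.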